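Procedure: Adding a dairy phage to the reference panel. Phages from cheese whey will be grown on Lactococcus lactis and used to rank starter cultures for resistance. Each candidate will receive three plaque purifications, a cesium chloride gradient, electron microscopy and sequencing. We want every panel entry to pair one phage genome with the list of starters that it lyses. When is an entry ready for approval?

The usual instinct is to approve once the particles look uniform and the best contig is complete. However, two dissimilar genomes can remain after this purification. That is known from one cyanophage stock and is not established for dairy hosts or strictly lytic phages, so check each candidate.

1. Sequence nuclease-treated, purified particles from the lot tested on starters, because another lot or a single band may differ.

2. Assemble all clean reads de novo and count complete genomes, each with terminase and structural genes. Reviewing every viral contig is what exposes a mixture.

3. Map the reads back, because unmapped viral reads can reveal a minor member and consistently mixed bases can reveal close relatives.

4. If there are several genomes, run PCR specific to each on single-plaque lysates and uninfected Lactococcus. This shows whether they travel together, and a positive host suggests a prophage or contamination.

5. Approve a single-phage entry when one genome explains the viral reads without consistently mixed bases. Otherwise, file the lysis list under the stock, since lysis does not identify the responsible member.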